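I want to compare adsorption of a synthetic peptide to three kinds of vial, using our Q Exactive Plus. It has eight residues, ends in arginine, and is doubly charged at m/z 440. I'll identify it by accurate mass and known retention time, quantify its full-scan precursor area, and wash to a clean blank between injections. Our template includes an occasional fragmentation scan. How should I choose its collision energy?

Carryover is the usual worry with sticky peptides, but your clean blanks cover that. The other question is whether a default setting might be too forceful, since an overdriven step can consume the very thing it should produce.

Peptides like yours are a known example. Their fragment signal is usually highest at a direct energy of 10-12, about half what normalized 27 converts to, probably because harder collisions destroy useful fragments. A fragment-based assay would need a series starting at the minimum of 10.

For that loss to occur, though, the ions being measured must undergo the energetic collisions. Yours are recorded intact in full scans, where that energy isn't applied, and your identification doesn't use fragments either. Leave the template at the customary normalized 27, integrate the precursor peaks, and compare the vials.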